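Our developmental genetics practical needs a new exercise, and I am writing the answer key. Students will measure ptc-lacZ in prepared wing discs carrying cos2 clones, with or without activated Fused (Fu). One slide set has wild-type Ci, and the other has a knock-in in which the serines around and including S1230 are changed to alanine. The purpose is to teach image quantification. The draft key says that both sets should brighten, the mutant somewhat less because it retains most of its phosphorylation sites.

That key would penalize correct measurements. I have to predict from the lost cluster too. Without Cos2, wild-type Ci should brighten strongly with Fu, whereas this mutant will probably dim or stay unchanged. Students will divide clone intensity by the same-batch wild-type border, subtract the no-Fu value, and test two-sided, keeping negative answers. I will add smo clones that retain Cos2 so nobody concludes from these slides alone that the mutant cannot respond. Support for the reversal is still thin, so I will measure our slides before finalizing the key.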